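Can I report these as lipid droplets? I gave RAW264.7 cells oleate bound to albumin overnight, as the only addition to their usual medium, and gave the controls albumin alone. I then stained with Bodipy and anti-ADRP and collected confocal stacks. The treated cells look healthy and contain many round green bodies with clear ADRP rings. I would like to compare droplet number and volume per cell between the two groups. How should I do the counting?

Go ahead and count the ADRP-ringed Bodipy structures as droplets. Segment them in three dimensions with the same settings for both groups, split touching objects, and record their number and summed volume for each cell. Compare the groups across independent cultures, since cells on one coverslip are not independent replicates.

The rings become unreliable when the load may impair lysosomal processing. In macrophages given cholesteryl hemisuccinate-enriched LDL, ADRP can surround lipid that appears to be held in endolysosomes, and each ringed structure then needs testing for a LAMP-2 boundary. Results on that effect are mixed across labs, so anyone using such particles should check it by co-staining their own cells.

Your only addition was albumin-bound oleate. The fatty acid needs no lysosomal hydrolysis before use, and it is esterified at the endoplasmic reticulum and packaged into cytosolic droplets. Nothing you describe suggests that lysosomal processing is impaired. ADRP is a useful droplet marker in these conditions, and the stacks you already have can answer your question.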